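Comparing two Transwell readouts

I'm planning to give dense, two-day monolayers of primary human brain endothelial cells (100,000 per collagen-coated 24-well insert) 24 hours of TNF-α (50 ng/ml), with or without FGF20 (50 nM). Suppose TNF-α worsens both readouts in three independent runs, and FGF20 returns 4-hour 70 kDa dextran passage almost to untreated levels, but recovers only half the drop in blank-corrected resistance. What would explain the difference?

The two assays weight different routes across the monolayer. Passage of 70 kDa dextran depends mainly on relatively rare, large gaps, with some vesicular transport, whereas resistance reflects small ions moving through both those gaps and much narrower junctional defects. If a biological reading of the mismatch proved wrong despite good blanks and untreated controls, the likeliest culprit would be how the measurements were scaled or sampled.

One candidate is comparing percentage recoveries directly. Dextran passage scales with permeability, but resistance is the reciprocal of conductance. As an illustration, resistance falling from 60 to 30 Ω·cm² and recovering to 45 corresponds to relative conductances of 1, 2 and 1.33. Half the resistance has returned, but two-thirds of the added ion leak has gone. For half recovery to mean removal of 90% of the leak, TNF-α would have to cut resistance to about a ninth of baseline. With a more typical moderate fall, this effect narrows the mismatch without erasing it.

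Another candidate is the four-hour endpoint, since dextran approaching equilibrium would compress differences. At a rough permeability of 10⁻⁶ cm/s across 0.33 cm², only about 5 µl of donor solution is cleared, a few percent of the usual volume. Even a severalfold increase stays well short of equilibrium. Saturation would also chiefly flatten the leakiest wells, so it would not make rescued wells resemble untreated ones.

The likeliest explanation is therefore a real, partial, size-selective protection. FGF20 prevents or closes most of the large gaps that admit dextran, while the junctions remain somewhat leaky to small ions. The resistance data should be converted to conductance to size that residual leak, and the result reported as near-complete rescue of the macromolecular barrier with incomplete rescue of the ionic barrier.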